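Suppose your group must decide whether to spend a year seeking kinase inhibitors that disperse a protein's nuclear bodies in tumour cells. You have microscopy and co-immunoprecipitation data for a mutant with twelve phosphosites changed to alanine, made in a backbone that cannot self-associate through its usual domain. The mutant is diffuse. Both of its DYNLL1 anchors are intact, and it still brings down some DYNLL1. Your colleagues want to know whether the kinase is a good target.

Data like these come from replacing side chains, which removes both the chance of phosphorylation and any contacts those side chains made. An inhibitor removes only the first. Your decision rests on which loss dispersed the protein.

Now, DYNLL1 binds a strand about eight residues long, and changing a serine five places before the anchor can weaken its hold. Weaken the neighbouring motif too, and the effects accumulate. With self-association disabled, the binding left on your blot may be too little to build nuclear bodies.

So mark each anchor, at least five residues before it and a little after. Rebuild the mutant with alanines only outside those windows. Test the inside sites in other constructs, one at a time and then combined. Compare binding and bodies with parent and anchor-disabled versions in that same backbone.

If only the inside changes matter, ask whether kinase activation alters binding, and whether the substitutions weaken binding of unphosphorylated fragments. If the answers are no and yes, this mutant gives you no good reason to fund the screen.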